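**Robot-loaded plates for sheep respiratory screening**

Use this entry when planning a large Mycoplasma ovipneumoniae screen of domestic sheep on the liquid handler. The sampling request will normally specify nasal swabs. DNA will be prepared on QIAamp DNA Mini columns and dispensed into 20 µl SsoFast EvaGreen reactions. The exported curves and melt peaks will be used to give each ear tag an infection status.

Nasal column extracts feeding an EvaGreen assay are the detail to notice. An unidentified inhibitor can hide most infections in undiluted DNA, however precisely it is dispensed.

1. Request nasopharyngeal swabs, because they give more positives.
2. Program two wells per extract, with 2 µl undiluted and 2 µl diluted 1:10 in PCR-grade water. Dilution recovers some lost signals.
3. Accept correct-melt amplification in either well, since weak samples may amplify only undiluted.
4. Some infections still slip through. Before clearing an animal, run conventional 16S or nested rpoB PCR on its nasopharyngeal extract and sequence any product.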